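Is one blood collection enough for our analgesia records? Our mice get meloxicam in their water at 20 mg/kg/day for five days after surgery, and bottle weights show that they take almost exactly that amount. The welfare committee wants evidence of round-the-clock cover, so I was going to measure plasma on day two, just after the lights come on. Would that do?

No, because that sample follows a night of drinking and will catch levels near their highest. Mice drink little by day, and their plasma meloxicam halves roughly every 2.3 hours. Calculate 0.5^(hours ÷ 2.3), and you find that twelve hours without intake leaves about 3%. Expect late-day levels below the estimated therapeutic range even with perfect daily consumption. That range is borrowed from dogs and cats, so a low level suggests lost pain relief without proving it.

More urgently, ask your vet to replace this regimen. Five days at that dose can damage the gut and make mice seriously ill, especially females, so do not strengthen the solution. Carprofen has better evidence of steady levels in drinking water, though you need to confirm its efficacy for your procedure and cover surgery and early recovery separately.

To validate the replacement, sample both sexes at lights-on and just before lights-off, near the start and end of treatment. Add stomach and small-intestine histology, because a healthy appearance can conceal lesions.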